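Titration is meant to tell bead makers how many acid groups are available for attaching molecules. Load the beads with quantum dots, however, and the count can rise while capacity falls. The dots probably cover useful groups and bring others that nothing much bigger than a proton can reach.

Exercise physiologists have similar trouble when they calculate retained water as drink minus urine. Concentrated milk drinks can send extra water out in stool, which the subtraction records as retained. Each figure includes something that its name leaves out.

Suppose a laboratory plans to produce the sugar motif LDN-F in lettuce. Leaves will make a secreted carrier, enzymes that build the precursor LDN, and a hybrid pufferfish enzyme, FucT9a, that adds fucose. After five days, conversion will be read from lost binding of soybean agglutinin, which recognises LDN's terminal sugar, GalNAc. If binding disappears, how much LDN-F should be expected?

Possibly much less than it seems. Just as water missing from urine need not be in the body, GalNAc missed by the probe need not be on the protein. In Nicotiana benthamiana, FucT9a abolishes binding but makes limited LDN-F and substantial fucosylated GlcNAc, which lacks GalNAc. The schistosome enzymes FucTD and FucTE suppress binding while making mostly LDN-F.

For lettuce this remains a suspicion. To settle it, release the glycans with PNGase A, digest away unfucosylated branches, and compare mass spectra before and after. A resistant peak 203 daltons below LDN-F would reveal the side product. Test FucTD alongside, and choose by measured composition.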